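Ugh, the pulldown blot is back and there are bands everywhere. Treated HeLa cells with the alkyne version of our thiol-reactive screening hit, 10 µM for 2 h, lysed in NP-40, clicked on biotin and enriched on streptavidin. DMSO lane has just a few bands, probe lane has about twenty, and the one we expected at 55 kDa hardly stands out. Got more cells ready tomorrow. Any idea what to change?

Make tomorrow's experiment a competition with the parent hit, and use less probe for less time. Twenty bands is unsurprising for a thiol-reactive compound at 10 µM for 2 h, and abundant proteins can outshine a real target. You're looking for a band that the parent removes.

- Treat with 0.1, 0.3, 1 and 3 µM probe for 30 to 60 minutes, since good targets tend to saturate while background keeps climbing.
- Pair at least the 1 µM sample with cells pretreated for an hour with 10 to 20 µM parent, leaving it on during labelling. Match DMSO and serum throughout, and keep the no-probe control.
- After clicking, precipitate with methanol and chloroform to remove free biotin reagent, redissolve in 1% SDS, and dilute to 0.2% for binding. Wash the beads with 1% SDS, 6 M urea and then PBS, because mild washes let binding partners through.
- Save 5% of each input, and blot input and eluate with an antibody against your expected target if you have one. Streptavidin detection shows everything labelled, and 55 kDa is crowded with reactive proteins such as tubulin and PDI. You could reprobe today's membrane now.

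The few DMSO bands are probably endogenous biotinylated carboxylases, around 75, 130 and 250 kDa. If that lane received the full click mix, its cleanliness argues against the click or beads being the main problem.

If your target labels at low dose and competes away with its input unchanged, you have good evidence of engagement, even with other bands present. If most bands compete, the hit itself is probably promiscuous, and a less reactive warhead is the next step. If none do, labelling is probably low occupancy or the alkyne has changed the compound's behaviour, so test the probe in your original assay. Should the blot stay ambiguous, send probe and competed samples in triplicate for quantitative proteomics.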